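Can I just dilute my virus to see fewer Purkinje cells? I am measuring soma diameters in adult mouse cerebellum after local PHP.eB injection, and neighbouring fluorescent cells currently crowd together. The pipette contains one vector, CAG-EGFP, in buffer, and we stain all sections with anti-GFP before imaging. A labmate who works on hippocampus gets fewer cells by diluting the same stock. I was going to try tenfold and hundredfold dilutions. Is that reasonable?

Yes, an ordinary dilution series is the right approach here.

Diluting everything is risky in two-vector systems where a TRE-Flpe driver must switch on a Flp-dependent tTA amplifier. In those, an infected cell stays dark until leaky Flpe starts a feedback loop. Activation falls nonlinearly with genomes per cell and differs greatly between cell types, so people keep the amplifier concentrated and adjust the driver for each region.

Your pipette contains only CAG-EGFP. It expresses directly in transduced cells, with no recombination step to trigger and no ratio between vectors to get wrong. Less virus will simply give fewer labelled cells, generally with fewer copies in each. They will be dimmer, but your antibody staining helps with that, and somata are much easier to see than spines.

Make your tenfold and hundredfold dilutions in the usual buffer, keeping the injection volume and survival time unchanged. Choose whichever leaves enough distinct cell bodies with clear outlines, then use that dilution and the same staining conditions in all your groups.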